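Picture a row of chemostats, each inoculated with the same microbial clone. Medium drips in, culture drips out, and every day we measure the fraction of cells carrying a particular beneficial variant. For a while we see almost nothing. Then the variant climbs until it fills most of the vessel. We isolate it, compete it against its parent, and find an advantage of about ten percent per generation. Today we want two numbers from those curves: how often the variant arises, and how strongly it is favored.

A quick Wright–Fisher fit will make the first number about three to five times too large, with a credible region that misses the truth. Matching the effective population size won't save you. And you will get no warning, because the rate can soak up timing errors while the curve looks excellent and s agrees with your competition. That model leaves out overlapping generations, nutrient-dependent growth and start-up. We don't know which matters most.

So we simulate the vessel, with ancestor, variant and other beneficial mutants. Each grows at gᵢ = rᵢS/(S + k), where r is maximum growth rate, S is nutrient concentration and k is the half-saturation constant. Densities obey dxᵢ/dt = xᵢ(gᵢ − D), with dilution rate D. Nutrient obeys dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y, with feed concentration S₀ and yield Y. A generation is ln(2)/D, and s = ln(2) × (r_variant/r_ancestor − 1).

Begin at inoculation and take short steps, drawing Poisson numbers of divisions, washouts and mutations. Start counting generations when the experimenter did.

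Next, train a neural posterior estimator, ideally a spline flow, on 10,000 to 100,000 simulations from broad log-uniform priors. Retrain on fresh sets to see whether the answer holds. Fit each vessel alone, keep just the first sweep if later reversals spoil the early fit, and vary the competitors' assumed rate and effect.

Now comes the test I want you to remember. Simulate chemostats with known parameters near your estimates, fit them with both models, and record estimated over true rate and how often the intervals contain the truth. Wright–Fisher tested on its own simulations will look innocent.

Report the chemostat rate, or divide the Wright–Fisher rate by your ratio. Failing both, with s near 0.1, divide the estimate by four, the lower limit by five and the upper by three, and call it approximate. Those factors rest on thin evidence, so recalibrate for other conditions. Near s = 0.001, no correction appears necessary. And even the chemostat rate still awaits confirmation by direct measurement.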